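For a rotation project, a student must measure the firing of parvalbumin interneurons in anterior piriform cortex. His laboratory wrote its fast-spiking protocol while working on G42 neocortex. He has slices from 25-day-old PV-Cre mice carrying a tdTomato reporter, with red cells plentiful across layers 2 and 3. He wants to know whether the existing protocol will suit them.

**1. When does carrying a protocol between regions mislead?**

It misleads when a transgene marks a different subset in the new region, often signaled by thin or displaced labeling. Piriform G42 cells, for example, are adapting and have high resistance.

**2. Does that apply to his slices?**

No. He is using PV-Cre, which broadly labels piriform PV cells, and these are fast-spiking.

**3. How should he proceed?**

He should run the existing protocol, with steps of about 50 pA and fast sampling, expecting resistance near 75 MΩ and peak firing around 200 Hz.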